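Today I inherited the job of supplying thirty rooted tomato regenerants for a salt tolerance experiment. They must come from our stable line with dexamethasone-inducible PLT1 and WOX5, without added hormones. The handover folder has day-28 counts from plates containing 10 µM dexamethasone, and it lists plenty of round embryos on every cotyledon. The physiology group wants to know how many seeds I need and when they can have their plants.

The natural first move is to divide thirty by the embryos per explant and pour more of the same plates. That would probably leave me with nothing to deliver. With dexamethasone throughout the medium, these tomato lines make masses of globular structures that never form cotyledons. I need to induce one small spot with a bead and accept fewer embryos that can finish developing.

I'll cast the beads from 10 µl drops of sterile 1.6% alginate in excess 1% calcium chloride. They need more than an hour in liquid Murashige and Skoog medium containing vitamins, 20 g/l sucrose and 0.5 g/l MES at pH 5.8, followed by a second bath of that medium with 10 µM dexamethasone.

Young cotyledons or first true leaves will go on plates with no hormones and no dexamethasone, with the bead resting on the upper surface. My starting guesses are two hours of loading in excess solution and a single bead per explant, kept there until embryos show. None of those settings is established.

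I'll check at about four weeks, lift embryos off as they become cotyledonary, and grow them without inducer. If the explants stay blank, I'll try fresh beads. If globules crowd together and stall, I'll shorten the exposure or weaken the loading solution.

I can't promise a yield, because the evidence is qualitative. The benefit might even come from the smaller dose rather than its placement. So I'll begin with a pilot that includes solvent-only beads and a few explants on the old medium, scoring cotyledonary embryos and rooted plants per explant.

Thirty divided by that rooted-plant yield gives the explants I need. At two cotyledons per seedling, I'll halve that for seeds and add a margin for losses. I'll tell the physiologists to allow roughly eleven weeks from induction to shoots for each round, plus time to root and harden.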